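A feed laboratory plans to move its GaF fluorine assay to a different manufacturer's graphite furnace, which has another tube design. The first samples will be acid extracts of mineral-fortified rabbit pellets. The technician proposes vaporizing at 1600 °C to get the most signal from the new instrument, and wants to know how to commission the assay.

1. What argues against 1600 °C?

Compared with 1300 °C, it brings no extra sensitivity. In simple 0.1 mg/L fluoride solutions, phosphate inflates readings further, and 200 mg/L calcium goes from harmless to costing about a fifth.

2. Will this furnace behave identically?

That isn't established. Compare replicate recoveries at both temperatures against acid-matched standards at each, adding calcium and phosphate separately at extract levels.

3. What should run meanwhile?

Use about 1300 °C. Some interference remains, so inspect spectra, dilute toward 0.1 mg/L fluoride, and quantify through standard additions.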